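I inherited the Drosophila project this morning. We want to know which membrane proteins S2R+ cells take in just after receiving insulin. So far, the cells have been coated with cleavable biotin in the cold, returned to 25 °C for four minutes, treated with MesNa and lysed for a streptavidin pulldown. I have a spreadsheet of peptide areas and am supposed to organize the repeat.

Four minutes is very little time for uptake, so even a trace of uncleaved surface biotin could rival the internal pool. My spreadsheet cannot distinguish them.

I need two fractions of the unstripped total, measured by fluorescent streptavidin flow cytometry on fixed, permeabilized cells. Cells stripped without warming give r. Warmed, stripped cells give f once I deduct that background. The false share is r(1 − f) / [f + r(1 − f)], so a 1% residual with 3% uptake would cost me about a quarter of my signal.

If it is that serious, I'll follow stripping and quenching with 25–50 µg/mL free streptavidin for 30 minutes on ice. Intact membranes will shelter the internal label. Then I'll wash five times so no blocker reaches the lysate.

Labs get mixed results, and I can't assume this suits fly cells. I'll check that blocking brings cold controls down to unlabeled levels without dimming internal staining. Either way, a never-warmed dish goes through the whole preparation, and I'll subtract it peptide by peptide.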